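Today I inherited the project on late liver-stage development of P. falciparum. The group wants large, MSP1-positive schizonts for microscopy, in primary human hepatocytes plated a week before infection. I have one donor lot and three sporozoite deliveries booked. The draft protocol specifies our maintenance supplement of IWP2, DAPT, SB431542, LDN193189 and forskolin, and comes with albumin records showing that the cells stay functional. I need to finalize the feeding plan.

The albumin records describe the host, but my deliverable is a mature parasite. This supplement preserves differentiation while supporting schizonts poorly, and nobody knows exactly why. Having helpful ingredients in it does not rescue it.

I should choose one additive for my endpoint. IWP2 at 0.5 µM increases size, DNA content and MSP1, so it goes into serum-free Williams' E with B27, alongside wells of that base alone. I should not expect it to raise counts. Dosing starts the day after plating, with daily changes, and resumes after the three-hour inoculation. Returning to conventional serum medium would erase the benefit.

If parasites are scarce, adding SB431542 will be tempting. That pair is untested, so I would keep it only if it outperformed the base and the better single compound on the same cells and sporozoites.

For each delivery, I will image on days five and seven, scoring counts, HSP70 area, DAPI and MSP1 separately. I will take medians from about 100 schizonts per well and count host nuclei to catch cell loss.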